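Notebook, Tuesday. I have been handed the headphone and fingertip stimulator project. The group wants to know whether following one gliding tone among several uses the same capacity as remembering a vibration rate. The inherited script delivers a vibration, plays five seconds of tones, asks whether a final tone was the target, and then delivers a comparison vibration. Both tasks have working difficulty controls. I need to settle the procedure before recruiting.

What would unchanged listening accuracy tell me? Very little, because the tones sit wholly inside the vibration's retention period. People could concentrate on listening and let the remembered rate fade. Calibration would not stop that, and neither does asking about the tones first.

So I need matching start and end points. I will deliver the vibration while identifying the target tone, then run the glides. The probe tone and comparison vibration will arrive together. Only afterwards will the screen ask about one, chosen randomly. That also stops one answer from spoiling another.

Baselines will contain exactly the same stimulation, with advance instructions to ignore one sense. I will set each person near 70% correct, leaving room for practice, and collect roughly 250 answers per task and load. For each task, I will subtract combined from baseline log odds.

I am borrowing this logic from limited visual evidence, so I must check people individually. If just one task declines, I will examine priorities first. If both do, simultaneous encoding could be responsible, so I cannot claim shared storage.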